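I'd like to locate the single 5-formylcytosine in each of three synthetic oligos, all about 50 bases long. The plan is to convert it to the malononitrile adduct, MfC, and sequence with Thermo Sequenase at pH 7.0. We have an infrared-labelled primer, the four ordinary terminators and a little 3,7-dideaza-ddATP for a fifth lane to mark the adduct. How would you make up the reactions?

Start with what happens to strands that don't take a terminator at the modified base. Your method treats a stopped chain as information, and two ordinary substrates compete at the very place that you want to identify. If either leaves the enzyme struggling to continue, it produces a background that resembles the signal.

With MfC at pH 7.0, those substrates are dATP and dGTP. You might expect A to be the easy one, since the adduct reads as T in conversion assays, but Thermo Sequenase pauses after inserting it. A mix that favours A puts bands around the adduct in every lane, and your specific band could be lost among them.

I would use just 37.5 µM dATP against 150 µM dGTP, plus 75 µM each of dCTP and dTTP. The five terminator tubes get 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP, 3 µM ddTTP or 112.5 µM of your analogue. Incubate for two hours at 60 °C, along with a sixth tube lacking terminator. Call MfC only where the fifth lane clearly exceeds the sixth. If the sixth is still heavily banded, shift further towards dGTP, scaling ddATP and ddGTP with their dNTPs.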